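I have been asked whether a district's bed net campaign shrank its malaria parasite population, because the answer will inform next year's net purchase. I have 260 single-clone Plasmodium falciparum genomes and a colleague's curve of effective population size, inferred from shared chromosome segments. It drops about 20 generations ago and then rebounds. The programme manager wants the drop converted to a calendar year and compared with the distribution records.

Before I date this drop, I need to know whether it happened. Segments inherited from an ancestor less than 1.5 generations back can contribute to an IBDNe dip near generation 20, even when called accurately. Siblings in our freezer could look like a successful campaign.

A 4 cM cutoff is tempting, but it would keep their long segments and degrade my older baseline. I will stay with hmmIBD at 2 cM.

I cannot age real segments, so I will divide each pair's total shared length by the map length and rerun after pruning relatives at several thresholds, down through 0.5 to 0.25. Dropping clones alone leaves siblings.

This proxy is unvalidated, and overpruning can inflate recent sizes. I will calibrate it on a simulated smooth history with our sample size, recombination rate and marker density, where saved genealogies let me delete the youngest segments directly. That should remove much of an artificial dip, though labs report mixed results, so I must check.

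The manager will get the broad trend, with the dip flagged as possibly artificial. Dating a decline or rebound needs independent evidence, such as prevalence surveys.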